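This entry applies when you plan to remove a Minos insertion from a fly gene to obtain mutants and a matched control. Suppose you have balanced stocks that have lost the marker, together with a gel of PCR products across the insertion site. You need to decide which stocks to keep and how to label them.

1. Treat normal-sized bands as provisional, because complete excisions can lack detectable protein without any coding change.
2. Check protein or phenotype in homozygotes of every intended control, beside wild type and a null, because PCR reports only on the amplified stretch.
3. Cross reproducibly abnormal lines to a deficiency and an independent null, because background mutations can mislead. Keep those that fail to complement.
4. Although staining is not a proven better first screen, stain every line before discarding any if it is easy or PCR yields no alleles.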